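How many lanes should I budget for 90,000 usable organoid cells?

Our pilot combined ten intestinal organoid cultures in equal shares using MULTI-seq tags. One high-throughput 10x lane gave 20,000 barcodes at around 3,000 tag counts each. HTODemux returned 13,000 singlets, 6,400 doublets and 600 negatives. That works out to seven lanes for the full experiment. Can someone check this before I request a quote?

The true doublet rate is fixed when the chip is loaded, but the called rate can grow with tag depth. Beyond an optimum, HTODemux and GMM-Demux can reject ever more singlets as doublets, so your budget probably rests on an understated yield.

High-throughput chips produce about 0.4% doublets per 1,000 cells, giving D = 8%. Tags expose D × (1 − Σp²), with p being each culture's share. That is 7.2%, against your 32%.

Reprocess the pilot with CellBouncer's demux_tags or deMULTIplex2. Support for the depth effect is still slim, so also run your old and new callers on triplicate subsamples from 0.1% to 50% of tag reads. An excess that grows with depth points to overcalling.

Don't simply pick whichever tool yields the most singlets. Far fewer than 7% doublets suggests missed ones, a risk with hashSolo or hashedDrops at confident.min=0.5. Count unassigned cells too, which default hashedDrops can inflate.

Divide 90,000 by the validated yield. If that reaches 18,000, five lanes would just suffice. Budget for 100 to a few hundred tag counts per cell, and more only if background is high.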